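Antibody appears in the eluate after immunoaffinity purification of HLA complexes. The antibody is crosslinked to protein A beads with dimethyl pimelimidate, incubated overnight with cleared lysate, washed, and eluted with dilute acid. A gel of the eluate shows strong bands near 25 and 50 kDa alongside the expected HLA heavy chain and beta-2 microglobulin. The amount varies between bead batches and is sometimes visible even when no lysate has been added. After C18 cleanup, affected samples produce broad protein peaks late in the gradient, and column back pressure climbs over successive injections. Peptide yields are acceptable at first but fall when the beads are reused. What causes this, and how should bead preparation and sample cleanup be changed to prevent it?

Incompletely crosslinked antibody is leaching in the acid, fouling the column and reducing bead capacity. Batch variation suggests hydrolysed dimethyl pimelimidate.

1. Wash beads free of Tris and glycine. Crosslink for 30 to 60 minutes with freshly dissolved 20 mM reagent from dry stock in 0.2 M borate, checking that the pH remains near 9. Quench with 0.2 M ethanolamine, pH 8.
2. Pre-elute with your elution acid, neutralise promptly, and check a blank elution by gel. Some leakage is normal, so use fresh beads for precious samples.
3. Elute C18 with only 25 to 30% acetonitrile in 0.1% TFA, leaving most protein behind. If protein persists, add a prerinsed 10 kDa filter, checking peptide recovery.

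Replace the trap or column if washing doesn't restore normal pressure.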